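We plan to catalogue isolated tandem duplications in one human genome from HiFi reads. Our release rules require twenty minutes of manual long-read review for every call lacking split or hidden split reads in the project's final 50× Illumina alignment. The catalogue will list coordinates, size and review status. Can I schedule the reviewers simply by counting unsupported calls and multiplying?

Counting things that an assay missed calls for some thought, because assays can recover certain sequences badly and make them look nonexistent. That probably happens in data like yours. Around three quarters of unsupported duplications have distinctive junctions with hardly any correct Illumina reads across them. Anyone explaining the missing support would need to measure both distinctiveness and error-free junction coverage on an accurate alternative allele.

For this to mislead you, though, you would have to infer something about a junction from its missing reads. Your rule sends a call to review whether its junction matches the reference or was badly sequenced, and the catalogue states no cause. Since the alignment is final, the unsupported count is exactly your workload.

So yes, count and multiply. Book one reviewer-hour for every three unsupported calls, with no further junction analysis.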